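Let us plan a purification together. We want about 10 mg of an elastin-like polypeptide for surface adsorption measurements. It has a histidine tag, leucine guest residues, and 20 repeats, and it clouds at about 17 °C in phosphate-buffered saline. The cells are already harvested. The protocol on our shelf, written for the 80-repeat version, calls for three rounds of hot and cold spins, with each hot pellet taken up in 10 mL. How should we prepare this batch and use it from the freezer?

You might expect the shorter chain to dissolve more easily. In fact, it can remain aggregated even at 5 °C, where the long version dissolves readily. Follow that protocol at 1 mg/mL, and each cold spin may send your product into the waste. The two changes to remember are less time warm and sonication on ice.

Begin by cutting down the cycles. Lyse in 8 M urea and use the tag for metal-affinity purification, after which a single cycle may suffice.

Once the protein is in saline buffer, keep it below about 0.4 mg/mL. Ten milligrams needs more than 25 mL, so let us use 30. Do this before heating, because a precipitate may survive later dilution.

Now warm it just long enough to aggregate, spin straight away, and bury the tube in ice. Remember, this room is above 17 °C. For your protein, sitting on the bench counts as heating.

Resuspend in 30 mL of ice-cold buffer. Then, before any cold spin, bath sonicate on ice. Give it 30 minutes to start, keep adding ice, and be ready to go longer for a stubborn pellet.

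Has it dissolved? Put an unspun sample in a prechilled cuvette and measure dynamic light scattering at 5 °C. You want sizes below about 10 nm, while hundreds of nanometers or more means aggregates. Debris scatters too, so if the sample is still crude, spin a little and run pellet and supernatant on a gel. If product is still insoluble, add more cold buffer and sonicate again. Then spin the batch and keep the supernatant. Whenever you thaw a concentrated stock, repeat the sonication.

Treat these numbers as starting points. The gain in yield has not been quantified, and other laboratories have had mixed results, so check recovery on a small portion yourself, particularly before going above 1 mg/mL.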